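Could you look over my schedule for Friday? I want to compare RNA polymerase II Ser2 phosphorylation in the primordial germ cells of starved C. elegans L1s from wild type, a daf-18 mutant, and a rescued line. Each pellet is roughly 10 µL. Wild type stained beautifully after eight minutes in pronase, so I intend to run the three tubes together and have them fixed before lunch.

Leave room for three different finishing times. Eight minutes suits your wild type, but other normal-looking strains may need 15–30, for reasons nobody has established. Even the rescued line could differ from its parent. Larvae that remain sealed would look as though they lacked phosphorylation.

Do your two-minute SDS-DTT treatment and washes, then add 100 µL of 15 mg/mL pronase E in egg buffer. Work at room temperature, drawing each sample through a 25-gauge needle a few times a minute. Stagger the starts if necessary.

The essential step is to put 1–2 µL from each tube under the microscope every few minutes. At the first rise in broken worms and free cells, which look like dust at 100×, quench that tube with 900 µL serum-containing L-15. Waiting longer risks separating the germ cells from their neighbors. Log the time, spin for 3 minutes at 1,300 × g, wash twice, and fix.

These timings are one laboratory's experience, so rehearse with each line before Friday. Trust a negative germ cell only when nearby somatic nuclei stain.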